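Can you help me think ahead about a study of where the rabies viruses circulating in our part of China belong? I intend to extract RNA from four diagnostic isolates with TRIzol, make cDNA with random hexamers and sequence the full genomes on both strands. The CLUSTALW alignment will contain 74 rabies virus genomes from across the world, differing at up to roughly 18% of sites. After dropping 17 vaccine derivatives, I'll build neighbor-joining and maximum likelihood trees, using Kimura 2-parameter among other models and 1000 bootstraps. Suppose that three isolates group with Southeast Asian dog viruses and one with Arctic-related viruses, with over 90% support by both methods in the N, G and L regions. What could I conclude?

I'd start by asking whether these sequences still preserve their ancestry, since repeated substitutions can erase it in an RNA virus. At your maximum of 18% observed difference, a simple correction gives roughly 0.21 substitutions per site. Most changes fall at third codon positions, so the true figure will be somewhat higher, and some synonymous sites will be saturated in the deepest comparisons. That could affect deep branch lengths or dating. Your assignments, however, depend on much shorter distances to close relatives, with many informative sites across about 12 kb. Saturation would have to be far more extensive to overturn them, and maximum likelihood with rate variation accommodates the amount expected here.

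I also wonder whether high bootstrap values could be supporting a misleading history, for instance through recombination. That is rare in rabies virus, and a substantial mosaic should put an isolate in different places in the N, G and L trees. Agreement across those regions and both methods argues strongly against it. The groupings are geographically plausible too, since both Southeast Asian-related and Arctic-related viruses occur in China.

I would conclude that three isolates belong to the lineage containing the Southeast Asian dog viruses and that the fourth belongs to the Arctic-related lineage. Provided the infections were acquired locally, at least two distinct lineages are present in your area, and these four cases do not come from one recent transmission chain. Four isolates cannot establish the lineages' relative frequencies, the direction or date of their spread, or whether the Arctic-related virus is locally established, but the lineage assignments themselves would be well supported.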